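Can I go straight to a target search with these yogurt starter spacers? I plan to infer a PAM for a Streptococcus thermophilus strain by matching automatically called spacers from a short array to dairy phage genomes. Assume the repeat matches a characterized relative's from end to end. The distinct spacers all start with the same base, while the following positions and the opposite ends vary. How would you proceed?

Yes, search with them as they are. The time to alter spacer boundaries is when the annotation has left part of the repeat attached to each spacer. Distinct spacers then share a terminal block, which can run to about eight bases, and the repeat is correspondingly short. That error occurs in CRISPRCasdb for one cluster of Leptospira arrays.

Your repeat already matches its relative over the full length, so no piece is missing. One common base can be real spacer sequence, conserved by chance or by a preference during acquisition. Removing it would shift your inferred motif by one position.

Put the distinct spacers in one orientation and search both strands of the phage genomes for close, full-length matches. Exclude any hits in CRISPR arrays and collapse redundant targets. Orient each remaining target like its spacer, take about ten bases from each side, and make separate logos. Keep that first base in the spacer and measure the flanks from the annotated ends.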